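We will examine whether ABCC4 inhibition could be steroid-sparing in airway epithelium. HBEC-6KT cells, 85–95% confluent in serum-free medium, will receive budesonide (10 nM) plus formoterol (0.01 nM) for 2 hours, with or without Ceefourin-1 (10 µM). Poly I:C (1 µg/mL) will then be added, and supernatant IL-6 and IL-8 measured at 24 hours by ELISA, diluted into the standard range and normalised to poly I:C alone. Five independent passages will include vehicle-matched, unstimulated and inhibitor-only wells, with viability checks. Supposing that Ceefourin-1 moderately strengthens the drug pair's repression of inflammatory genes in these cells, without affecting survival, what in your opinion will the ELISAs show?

Let's start with what the readout relies on. Sandwich ELISAs are built for soluble cytokines in fluids such as culture supernatant, and using them to follow gene repression assumes that the protein is newly made, secreted and reasonably stable, and comes from comparable numbers of cells. Our system fits well. Airway epithelial cells make and release IL-6 and IL-8 in response to poly I:C, the drugs arrive before induction begins, and survival is unchanged. ABCC4 exports small molecules such as cAMP, while these cytokines leave by the ordinary secretory pathway, so blocking it should not trap them inside.

We might worry that poly I:C drives release to a ceiling and hides partial suppression. For that, transcripts would have to be in such excess that reducing them barely changed protein output. But 1 µg/mL is a moderate dose, and even saturated receptor signalling would leave steroid repression downstream free to reduce production. Diluting into the standard range deals with the assay's own ceiling.

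We could also hit a floor if the drug pair already abolished the response. That would need cytokine levels close to those of unstimulated wells, whereas 10 nM budesonide with so little formoterol is more likely to give partial suppression of a poly I:C response. Our unstimulated wells will show how much room remains.

So we should see poly I:C raise both cytokines well above baseline, defining 100%, with budesonide plus formoterol lowering them and Ceefourin-1 lowering them moderately further. As a rough illustration, 50% with the pair might become 30–40% with all three, although IL-6 and IL-8 need not move equally. Inhibitor alone will probably do little to unstimulated release. That result would support steroid-sparing potential, and a budesonide dose series would then tell us how much steroid we could save.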